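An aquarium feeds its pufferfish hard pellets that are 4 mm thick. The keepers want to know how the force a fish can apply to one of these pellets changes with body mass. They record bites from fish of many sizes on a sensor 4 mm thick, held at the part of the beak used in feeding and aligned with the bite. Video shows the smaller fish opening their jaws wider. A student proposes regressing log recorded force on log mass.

1. When would differing jaw angles need correcting?

They need correcting when peak force is inferred from bites at imposed gapes. The best angle may shift with size, so it must then be estimated by size class.

2. Does that apply to these fish?

It does not. The keepers want force on a 4 mm pellet, and the sensor reproduces that gape. Any disadvantage from opening wide belongs in the answer.

3. What should the student do?

The student should run the proposed regression and report its slope as the scaling of force at a 4 mm gape.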